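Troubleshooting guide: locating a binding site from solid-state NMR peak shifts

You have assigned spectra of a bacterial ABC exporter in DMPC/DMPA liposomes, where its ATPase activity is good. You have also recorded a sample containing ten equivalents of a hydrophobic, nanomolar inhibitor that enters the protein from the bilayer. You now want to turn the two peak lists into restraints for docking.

Such spectra report on binding only if the inhibitor reaches its pocket, and lipids that preserve activity may hinder that. DMPC/DMPA can demand roughly 30 times more compound than native-like lipids, so provisionally treat your sample as uninhibited. Before docking, titrate ATPase activity from 1 to at least 300 equivalents in both DMPC/DMPA and POPE/POPG (4:1), each against its own solvent control. Record both spectra again in whichever mixture permits low-dose inhibition, because lipids alone can move peaks. Evidence for the size of this effect is thin, so let your titration set the dose.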